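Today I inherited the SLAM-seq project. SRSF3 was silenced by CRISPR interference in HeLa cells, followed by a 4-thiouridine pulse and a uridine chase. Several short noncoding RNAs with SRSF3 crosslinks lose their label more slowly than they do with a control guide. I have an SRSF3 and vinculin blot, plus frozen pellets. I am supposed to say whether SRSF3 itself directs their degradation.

Slower decay doesn't tell me what went missing. SRSF3 knockdown in HeLa also lowers the exosome adaptor NEXT, which could stabilize even crosslinked RNAs. I need to see whether that happens with our guides. I'll blot the pellets for its subunits RBM7, ZCCHC8 and MTR4, together with SRSF3, RRP40 and vinculin, against diluted control lysate. I'll also check whether promoter upstream transcripts, which NEXT normally helps clear, accumulate. Unless both checks come back unchanged, my report will say that SRSF3 promotes turnover directly or indirectly, possibly through maintaining NEXT.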